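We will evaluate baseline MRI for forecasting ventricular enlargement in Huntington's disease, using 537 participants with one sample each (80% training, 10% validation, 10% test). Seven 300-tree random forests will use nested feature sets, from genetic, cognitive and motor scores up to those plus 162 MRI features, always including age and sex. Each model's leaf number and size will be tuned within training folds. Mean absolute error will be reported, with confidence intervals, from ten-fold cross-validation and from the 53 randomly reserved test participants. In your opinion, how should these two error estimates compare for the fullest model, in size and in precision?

Both estimates measure error in unseen people from the same population, so a systematic gap would require some step to treat them differently. The partitioning does not, because each participant contributes one sample and the reservation is random. Age, sex and clinical scores are available equally to both groups. Scanner and segmentation effects may add error, but they too are shared.

Tuning could flatter cross-validation if it saw the evaluation outcomes. Keeping it within training folds prevents this, provided any feature selection or imputation stays there too. The 162 MRI features allow close fitting of training data, but both estimates are made outside those data. Choosing the best of seven models could add slight optimism, although the fullest model is specified in advance here.

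Cross-validation also withholds a tenth of its data from each fit, making it slightly pessimistic. Training on roughly 390 rather than 430 people probably changes error by a few percent at most. Test sampling matters much more. If the standard deviation of absolute errors is roughly 0.8–1 times their mean, 53 participants give a standard error of 11–14% of the mean absolute error, against about 4–5% for 430.

The two errors should therefore be similar in size, with the test interval about three times wider: roughly ±20–30%, against ±8–10% for cross-validation. The latter is somewhat optimistic because folds share training data. The test estimate could fall on either side, and a gap of 10–20% would be unremarkable. Cross-validation provides the more precise figure, and the test set an independent but coarse check.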